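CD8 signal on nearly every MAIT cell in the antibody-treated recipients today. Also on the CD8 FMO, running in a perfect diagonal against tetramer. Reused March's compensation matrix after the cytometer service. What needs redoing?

Redo the compensation. A tight diagonal in the CD8 FMO points to tetramer spilling into the CD8 channel, and the service probably made March's matrix invalid.

Run instrument QC, then fresh single stains for the whole panel at today's settings. For the tetramer, use beads with an antibody carrying the same fluorophore, at least as bright as your sample. Tandem dyes need the actual reagent on cells.

If settings are unchanged and nothing is off scale, apply the new matrix to today's files without restaining. The FMO should flatten, and you can then reset the CD8 gate, remembering that some MAIT cells really express CD8. Even after brief, early anti-CD4 and anti-CD8, that fraction can be near normal once transferred cells have expanded in Rag2−/−γC−/− hosts. Other regimens may differ, so compare with untreated recipients.

If the diagonal persists, check that the correct filters went back in after the service, then tighten your dead cell and autofluorescence exclusion.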